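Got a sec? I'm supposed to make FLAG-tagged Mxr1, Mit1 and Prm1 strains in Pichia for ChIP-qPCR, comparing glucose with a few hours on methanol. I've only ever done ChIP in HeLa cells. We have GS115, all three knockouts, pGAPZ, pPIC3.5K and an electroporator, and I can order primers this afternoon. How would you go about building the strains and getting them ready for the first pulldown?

I'd add C-terminal 3xFLAG at each native locus in GS115. GAP expression can distort occupancy, and one GAP-driven MIT1 copy can supply too little on methanol to fully rescue the knockout. The AOX1 promoter in pPIC3.5K is off on glucose, which would wreck your comparison.

1. Order primers to clone each gene's last 1 kb, without its stop, followed by a flexible linker, 3xFLAG and a stop. This replaces the GAP promoter in pGAPZ and needs a unique site near the fragment's middle. Add junction primers and qPCR pairs for the AOX1 and DAS1 promoters and an unrelated coding region.

2. Linearize at that site, electroporate 5 to 10 µg, recover for two hours and select on YPDS with 100 µg/mL Zeocin.

3. Verify two clones each by sequencing, western and methanol growth against GS115 and the knockout, remembering histidine. If tagging impairs growth, complement the knockout with an N-terminal fusion under its native promoter.

4. Grow in glucose to OD 1, wash half into 0.5% methanol for three to four hours, and use about 50 OD units per IP. Fix in 1% formaldehyde for 15 minutes, then quench with 125 mM glycine.

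5. Unlike HeLa, these cells need cold bead beating. Check breakage microscopically, then sonicate to 200 to 500 bp.

Include inputs and untagged GS115 in both conditions. Blot both too, because Mit1 rises sharply on methanol, so more signal may partly reflect more protein.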